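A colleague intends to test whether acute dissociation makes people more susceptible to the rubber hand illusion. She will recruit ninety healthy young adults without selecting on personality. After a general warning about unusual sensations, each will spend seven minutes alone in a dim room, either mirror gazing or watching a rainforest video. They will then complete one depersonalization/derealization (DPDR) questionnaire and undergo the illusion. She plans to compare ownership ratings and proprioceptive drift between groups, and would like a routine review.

The control needs changing before recruitment starts. In these conditions, nature video raises DPDR in people with average or high trait dissociation, who will probably make up much of her sample. It also raises absorption at every trait level. She could end up comparing two dissociated groups and wrongly conclude that dissociation has no bearing on the illusion. A single questionnaire afterward would not reveal that both groups had risen.

I recommend the following revisions.

1. Replace the video with a factual article, such as a magazine feature on Dutch still-life painting. Match the room, lighting and duration. Reading does not detectably raise DPDR at any trait level. An empty screen is no assured substitute, because being unoccupied in the dimness could conceivably drive the rise.

2. Assess trait dissociation on a separate, earlier day, so that the induction cannot affect the answers.

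3. Measure DPDR and absorption separately, before and after the seven minutes, in both arms. Reading does raise absorption in average and high dissociators, so she cannot describe the readers as unabsorbed. If she adds self-reported agency, she should also allow for reading sometimes lowering it in high dissociators.

4. Examine the readers' own change by trait level, and check whether ninety people are enough for that. Before interpreting ownership or drift, confirm that DPDR rises more with the mirror than with reading, including among high dissociators.

5. First pilot the mirror, article and video with her own room and script, including enough average and high dissociators to detect a rise. If both controls raise DPDR, she should revisit the room and warning. If the mirror clearly raises it and both controls stay near baseline, video may suffice for DPDR.

If the video raises DPDR more than the article does, or the pilot leaves the matter open, she should run the main experiment with the article.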